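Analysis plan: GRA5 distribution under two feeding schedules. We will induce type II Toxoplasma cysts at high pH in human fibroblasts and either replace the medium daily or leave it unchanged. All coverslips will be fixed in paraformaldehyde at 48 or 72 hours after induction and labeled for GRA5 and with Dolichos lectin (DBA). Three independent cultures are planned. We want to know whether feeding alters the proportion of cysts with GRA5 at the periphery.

The usual first choice is to keep saponin in all staining buffers and score GRA5 against the DBA outline, and that suits this study. The practice becomes misleading in cysts aged 7 to 10 days, where it artifactually removes peripheral GRA5. Ours will be 2 to 3 days old, when nearly all retain the signal. Continuous saponin also reveals their walls, which a brief exposure would leave unstained.

Coverslips will be fixed for 10 minutes in 4% paraformaldehyde and quenched with 0.1 M glycine. They will then spend 30 minutes at room temperature in 0.01% saponin with 3% fetal bovine serum, and this solution will be used for the rest of staining.

We will select cysts in the DBA channel and image GRA5 at fixed settings. A scorer unaware of feeding schedule will classify each periphery as positive or negative. We will calculate the positive fraction per culture and compare schedules at each time, treating cultures as the replicates. The study will proceed with continuous saponin for all samples.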